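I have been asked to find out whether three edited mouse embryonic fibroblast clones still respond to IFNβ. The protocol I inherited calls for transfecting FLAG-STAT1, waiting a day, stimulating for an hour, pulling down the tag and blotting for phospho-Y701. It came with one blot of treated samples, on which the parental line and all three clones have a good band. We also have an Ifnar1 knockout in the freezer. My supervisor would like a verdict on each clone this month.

I can't give a verdict from that blot. Overexpression alone can cause STAT1 phosphorylation on Y701, even without IFNAR1, which would shrink the apparent induction and let a defective clone pass. The pulldown won't help, because the tagged protein itself carries the background.

I don't know that this happens in our hands. The evidence in mouse fibroblasts is thin, and tagged STAT1 can depend properly on interferon in human U3A and Huh-7 replicon cells. Nobody knows why labs differ, so I will thaw the knockout and run a pilot.

1. I will base the verdict on endogenous STAT1 in untransfected cells. This matters most, and nothing about the question requires a tag.
2. If we keep FLAG for other reasons, I will titrate the plasmid toward endogenous expression, or use weak stable or inducible expression. I want little knockout signal and a clear parental response. This remedy is sensible but untested.
3. I will run every line, including the knockout, with and without IFNβ. Any FLAG experiment also gets untransfected and empty-vector controls.
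4. I will blot input lysates and score tagged and endogenous STAT1 separately, using a larger tag if they don't resolve. Endogenous STAT1 can become phosphorylated in transfected wild-type cultures too, so it is not a clean internal control.
5. I will calculate fold induction as (phospho-Y701/total STAT1, treated) divided by (phospho-Y701/total STAT1, untreated). The parental line should be well above one and the knockout near one.
6. I will trace any remaining background. If empty vector produces it and it disappears in the knockout, I will suspect secreted interferon. If it climbs with STAT1 dose and survives in the knockout, I will suspect overexpression. Both could contribute in parental cells.

Until then, those bands tell me only that some kinase can reach STAT1.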